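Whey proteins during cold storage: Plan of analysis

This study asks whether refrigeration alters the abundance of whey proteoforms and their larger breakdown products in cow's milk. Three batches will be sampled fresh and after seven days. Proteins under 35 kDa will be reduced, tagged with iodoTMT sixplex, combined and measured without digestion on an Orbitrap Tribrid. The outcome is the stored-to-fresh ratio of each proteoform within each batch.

The method will be judged by how many proteoforms yield all six channels. Identification counts and plausible ratios are poor guides, because an intact protein can fragment informatively while releasing hardly any reporter ions. Under stepped HCD at 30/40/50%, around three in four cysteine-containing identifications could be unusable.

We will therefore record two spectra per precursor, isolated at 2 m/z width. HCD at 80% normalized collision energy will supply the reporters, and CID at 25% will supply the sequence. We anticipate a shorter identification list but close to twice the quantified yield, with completeness still only near 60%.

Reporter signals will be summed across identified and unidentified scans within 10 ppm in deconvolved precursor mass and 30 seconds in retention time. Ratios will be calculated only for proteoforms containing cysteine and showing every channel. Reporters on cysteine-free species will be flagged as probable co-isolation.

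Our expectations come largely from bacterial lysates and may not hold for cysteine-rich whey proteins. A preliminary injection will establish the actual completeness. We will assess compression separately by mixing whey labeled at known ratios into an evenly labeled yeast extract.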